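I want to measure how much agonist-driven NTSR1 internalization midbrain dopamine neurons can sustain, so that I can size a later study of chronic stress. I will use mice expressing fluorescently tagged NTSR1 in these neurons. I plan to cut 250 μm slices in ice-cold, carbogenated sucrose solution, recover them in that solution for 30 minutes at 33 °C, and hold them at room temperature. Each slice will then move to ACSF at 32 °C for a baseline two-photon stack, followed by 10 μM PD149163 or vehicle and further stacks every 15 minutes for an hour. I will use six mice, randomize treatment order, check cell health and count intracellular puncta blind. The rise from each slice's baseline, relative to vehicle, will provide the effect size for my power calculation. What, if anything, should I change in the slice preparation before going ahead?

My effect size is a rise from baseline, so it depends on how much receptor is still on the surface when I take the first stack. Cutting depolarizes and injures tissue, and the midbrain is rich in neurotensin terminals. Cold should suppress endocytosis during cutting, but I then give the slices 30 minutes at 33 °C, when released peptide could drive NTSR1 inside. Sucrose solution should reduce firing, though I can't count on it to stop release from damaged terminals.

Would the holding period undo that? Probably not fully. Trafficking is slow at room temperature, and internalized NTSR1 tends to be degraded rather than promptly recycled. I could therefore begin with many puncta and a depleted surface pool, leaving PD149163 little to move. At 10 μM, too little agonist is an unlikely explanation for a small response.

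The vehicle slices account for drift and imaging effects, while randomization and blind counting deal with order and scoring bias. None of these reveals a loss that every slice suffered beforehand, and a neuron that has internalized its receptors can look perfectly healthy. Six mice could give me a consistent underestimate of capacity. If chronic stress alters neurotensin stores, the artifact might even differ between my later groups.

I can't tell how large the loss would be, but the mechanism is plausible enough to act on. Skipping warm recovery could compromise the slices and merely postpone uptake of bound peptide. Blocking the receptor during preparation addresses the cause more directly, provided the blocker leaves before I need a response.

I will add the reversible NTSR1 antagonist SR48692 to the cutting, recovery and holding solutions, then wash it out in ACSF for a fixed period before baseline. Before committing the six mice, I will check two things in a small pilot. Slices fixed at baseline should resemble tissue from a perfusion-fixed animal in receptor distribution, and extending the wash should not increase the agonist response, since that would suggest lingering blockade.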